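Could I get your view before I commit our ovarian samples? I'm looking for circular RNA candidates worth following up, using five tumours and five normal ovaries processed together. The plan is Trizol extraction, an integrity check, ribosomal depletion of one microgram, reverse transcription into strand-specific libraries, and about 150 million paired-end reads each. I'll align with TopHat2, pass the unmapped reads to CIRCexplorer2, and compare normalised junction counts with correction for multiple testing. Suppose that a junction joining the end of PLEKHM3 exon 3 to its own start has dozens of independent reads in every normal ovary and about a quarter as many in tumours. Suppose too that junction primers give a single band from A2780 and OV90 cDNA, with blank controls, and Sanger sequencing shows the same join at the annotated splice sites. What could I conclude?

The reagent I would look at hardest is reverse transcriptase, because it can switch templates and create a junction from linear RNA, and both your sequencing and PCR depend on it. But switching tends to follow short homologies and give variable breakpoints. It would have to hit the exact annotated splice sites repeatedly, in every normal ovary and in separate cell line preparations, to explain your result. That is unlikely. Trans-splicing or exon duplication could give the same join in a linear molecule, but both are less likely than ordinary back-splicing.

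The other steps give little cause for concern. Trizol recovers circles, ribosomal depletion retains them without requiring a poly(A) tail, and fragmentation opens them while preserving junction sequence. Handling damage would need to differ markedly between groups to produce a fourfold change, which your integrity check and joint processing make improbable.

Tissue sampling matters more for interpretation. Normal ovary is largely stroma, whereas most ovarian tumours are epithelial, so cell composition could account for much of the difference. That limits claims about regulation during transformation, but leaves the tissue comparison valid.

You could conclude that PLEKHM3 exon 3 very probably forms a real circle, roughly fourfold less abundant in these tumours if the difference survives normalisation and your correction. It is a good candidate, and I would commit the samples. Keep some RNA to confirm circularity with RNase R against a linear control, and compare linear PLEKHM3 counts to see whether the decrease is specific to the circle.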